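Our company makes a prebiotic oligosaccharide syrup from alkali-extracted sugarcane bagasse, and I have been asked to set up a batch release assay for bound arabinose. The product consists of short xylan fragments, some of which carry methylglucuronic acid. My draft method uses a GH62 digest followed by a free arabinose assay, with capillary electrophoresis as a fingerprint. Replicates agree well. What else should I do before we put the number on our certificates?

Most people would raise the enzyme dose and extend the incubation until the yield levels off, then call that complete release. However, the plateau may represent only the arabinose that GH62 can reach. A residue can remain attached when the adjoining xylose holds a second arabinose or a glucuronic acid, so batches with more clustering could read reproducibly low.

Set up three tubes per batch, containing GH62, GH51 or no enzyme. GH51 can cleave at those crowded sites. Subtract the no-enzyme reading from both digests, then compare the yields. Extra release by GH51, together with peaks that move only in that tube, suggests clustered arabinose and means that GH62 alone is unsuitable for your certificate.

Experience with these enzymes is limited and differs among labs, so qualify your own lots on reference oligosaccharides with isolated and neighbouring branches. Capped arabinose may escape both enzymes. Report your figure as enzyme-releasable arabinose unless it agrees with acid hydrolysis, and obtain NMR or tandem mass spectra before making claims about branch spacing.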